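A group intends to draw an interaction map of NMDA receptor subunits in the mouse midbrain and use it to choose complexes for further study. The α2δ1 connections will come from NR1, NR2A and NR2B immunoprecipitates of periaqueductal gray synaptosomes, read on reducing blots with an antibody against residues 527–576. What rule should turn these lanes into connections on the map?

A band requires both co-precipitation and detection. Therefore, a blank lane excludes a connection only if the antibody would have detected that bound pool. An input band cannot establish this.

Here the condition fails: the 527–576 antibody largely misses α2δ1 with NR1 and NR2B, whereas N-terminal and δ1 antibodies find it with all three baits. The planned map would shrink three connections to one.

It follows that every precipitate needs the α2 N-terminal antibody (residues 1–15), with δ1 available as confirmation. Draw a connection wherever the N-terminal band near 150 kDa exceeds control IgG.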